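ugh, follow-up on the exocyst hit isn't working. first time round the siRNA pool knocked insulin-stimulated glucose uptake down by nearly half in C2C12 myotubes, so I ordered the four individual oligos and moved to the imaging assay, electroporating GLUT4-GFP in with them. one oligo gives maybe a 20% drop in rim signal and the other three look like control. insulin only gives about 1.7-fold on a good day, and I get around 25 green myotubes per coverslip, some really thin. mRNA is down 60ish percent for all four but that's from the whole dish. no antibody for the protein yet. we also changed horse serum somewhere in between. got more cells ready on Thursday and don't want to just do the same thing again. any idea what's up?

Most likely your imaging assay can't resolve the effect, so I wouldn't drop the hit yet. With a 1.7-fold response, even halving the insulin-dependent part lowers total rim signal by only about 20%. That's easily lost among 25 myotubes, especially thin ones where rim and cytoplasm blur together.

Next I'd suspect weak knockdown, since whole-dish mRNA says little about protein in the green cells. The serum change could also be impairing differentiation, given those thin myotubes. An off-target effect remains possible, particularly with only one oligo active.

On Thursday, go back to glucose uptake with your original delivery method. Run non-targeting control, the pool and all four oligos, with and without insulin, in triplicate. Starve for three to four hours, stimulate with 100 nM insulin for 20 to 30 minutes, and take parallel wells for qPCR. Use the old serum if any remains, and compare lots on control wells, checking fusion and phospho-Akt. Freeze lysates for when you have an antibody.

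If two or more oligos reproduce the drop, the hit is probably real and imaging is the problem. If only the pool and one oligo work despite similar knockdown, suspect an off-target effect and try rescue. If the pool fails too, sort out differentiation and knockdown first.

For later imaging, surface staining in L6-GLUT4myc cells should be much easier to quantify than rims. Tagged GLUT4 can miss knockdown effects in adipocytes and it's unclear whether muscle is the same, so check a negative by plasma membrane fractionation of untagged cells.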